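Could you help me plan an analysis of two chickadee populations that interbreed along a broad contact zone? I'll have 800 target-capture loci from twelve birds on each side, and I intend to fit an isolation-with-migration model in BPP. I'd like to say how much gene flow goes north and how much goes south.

Begin with three independently seeded chains. In G-PhoCS, a related coalescent program, Heliconius and simulated data give run-dependent amounts and directions above about one migrant per generation. Whether BPP with your loci does the same is unsettled, and one tidy posterior won't tell you.

Express each chain's estimates as Nm, the effective migrants entering each population per generation. For a mutation-scaled rate, multiply by the recipient's θ and divide by four. Check your version's parameter definition first, because a rate already given as Nm needs no conversion. Then compare northward and southward values across chains.

Where chains match below roughly 1, give the estimates and credible intervals. For anything higher, also simulate your 800-locus design under one-way and equal exchange, and fit those datasets with your BPP settings. Name a direction if the real chains agree, the one-way history is recovered and equal exchange produces no artificial bias.

Otherwise, seek corroboration from FST or ancestry tracts, and describe gene flow as high without assigning it an exact size or direction.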